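# Choosing pixels for ratiometric voltage imaging

## Internal spots at 400 nm

In widefield images of HEK293T cells expressing the voltage sensor rEstus, 400 nm excitation reveals bright internal spots that are dimmer or absent at 480 nm. A clean outline at 480 nm can therefore mislead you when choosing regions to estimate absolute voltage from F480/F400. Expect calibration quality to depend strongly on region choice, though this rests on bench experience.

Including the spots lowers the ratio. Because the ratio also falls on depolarization, cells then read too depolarized against a membrane-based calibration. By calculation, 10% extra F400 with unchanged F480 makes a true −50 mV read as about −40 mV. The error's size in real cells is not established.

The spots may be sensor in endosomes and Golgi, but this has not been shown. They could also be autofluorescence, in which case untransfected cells could correct the average offset, though not differences between cells.

## Measuring along the rim

Rim measurement is workable with either cause, though not proven better than whole-cell measurement.

1. Excite at 400/10 and 480/10 nm, collecting 525/50 nm emission, at pH 7.4 and 23 °C.
2. Take six image pairs at 1 s per wavelength. Discard the first to let the ratio stabilize, and average the rest.
3. Trace the cell periphery and inspect it in both channels. Omit stretches with poor membrane localization or overlapping spots.
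4. Using identical pixels, calculate R = (F480 − background480)/(F400 − background400). Accurate background subtraction matters because F400 is weak and overlaps autofluorescence.
5. Measure voltage-clamped cells the same way on your setup, and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].
6. Convert ratios using V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Distrust values near either plateau.

## Other sensors, cells and optics

Whether the problem extends to other ratiometric GFP sensors, other cell types or confocal imaging is not established. Extra 400 nm signal does not enter measurements of F480 alone, so cell-body regions remain suitable for timing or correlating voltage fluctuations, provided neighboring regions share no membrane.

## Deciding between rim and whole cell

Image expressing and untransfected cells identically at both wavelengths. If expressing cells give matching rim and whole-cell ratios, either region works. If whole-cell ratios are lower, use the rim for calibration and measurement. Mask spots unique to expressing cells. If untransfected cells show equally bright spots, also subtract autofluorescence. If you cannot run this check, use the rim.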